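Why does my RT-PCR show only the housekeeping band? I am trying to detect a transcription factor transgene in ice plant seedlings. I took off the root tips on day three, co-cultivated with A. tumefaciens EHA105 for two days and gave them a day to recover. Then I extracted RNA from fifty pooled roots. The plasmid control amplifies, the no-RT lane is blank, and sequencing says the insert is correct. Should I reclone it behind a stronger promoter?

Repeat the experiment with cotyledons before you reclone anything. A working construct could easily give your result, because EHA105 expression in young ice plants occurs mainly in the cotyledons and is undetectable in roots by GUS staining. Keep removing the tips, since that improves the transformation rate. The cut just does not tell you which organ will express.

1. Use three-day-old seedlings again, as success drops steeply by a week of age.
2. Infect an extra batch with intron-containing GUS, ideally using your strain and promoter, and stain those seedlings whole. Bacteria cannot splice the intron, so the colour reports plant expression.
3. After the recovery day, snip off the cotyledons, blot them and freeze them straight away. Including the rest probably dilutes the transcript.
4. Divide your desired tissue mass by the weight of a cotyledon pair to set the pool size, keeping under the column limit.
5. Run the same controls. If the transgene is still missing, look at the stained batch first.

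That batch matters because the evidence is thin, and sensitive PCR may sometimes find root expression that staining misses.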